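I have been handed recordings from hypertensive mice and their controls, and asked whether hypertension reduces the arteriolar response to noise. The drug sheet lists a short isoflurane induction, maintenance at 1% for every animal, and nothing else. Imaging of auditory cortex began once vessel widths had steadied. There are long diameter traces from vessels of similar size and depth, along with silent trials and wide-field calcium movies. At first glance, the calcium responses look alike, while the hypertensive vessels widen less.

These traces come from smooth muscle relaxing after neurons fire. Chlorprothixene can nearly erase that relaxation while leaving wide-field calcium looking normal, but these mice had none. They received what I would choose anyway, 1% isoflurane alone, which delays dilation without losing it and sits below the roughly 1.5% where blunting is reported. I will proceed normally, averaging trials and comparing 100 × (peak − baseline) / baseline between groups, allowing for late peaks. Since experience varies among labs, I will confirm that my controls rise clearly above their silent traces.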